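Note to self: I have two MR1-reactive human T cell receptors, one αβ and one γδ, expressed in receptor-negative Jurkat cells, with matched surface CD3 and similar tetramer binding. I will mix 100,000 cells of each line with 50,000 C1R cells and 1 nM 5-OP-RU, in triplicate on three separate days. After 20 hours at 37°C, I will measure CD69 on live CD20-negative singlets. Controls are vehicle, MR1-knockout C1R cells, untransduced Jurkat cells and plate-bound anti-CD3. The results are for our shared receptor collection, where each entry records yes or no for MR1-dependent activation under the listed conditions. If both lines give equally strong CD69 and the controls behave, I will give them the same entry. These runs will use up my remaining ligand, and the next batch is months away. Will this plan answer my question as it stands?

Equal CD69 after 20 hours need not mean that the receptors are equally sensitive. The ligand is potent, CD69 accumulates, and a weaker receptor could reach the same plateau as a stronger one. Similar tetramer binding would not settle that either. But the collection records only whether MR1-dependent activation occurs under the listed conditions. Two receptors with different thresholds or kinetics would both deserve a yes, so a titration would spend scarce ligand on a distinction the entry does not make.

Could either yes be false? Untransduced Jurkat cells test for activation independent of the introduced receptor, and the knockout C1R cells test for recognition of something other than MR1. Jurkat cells can present some ligand on their own MR1, but that would raise the knockout background, which I would see, and could not create a false dependence. The γδ receptor might recognise MR1 regardless of the added ligand. The vehicle wells would reveal that, and it would still be MR1-dependent activation.

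The gate keeps C1R cells from contributing their own CD69. It also discards Jurkat cells still attached to them, which may be among the most activated, but that would understate a response and cannot undermine two clear positives. Likewise, 5-OP-RU is unstable in water, yet its decay would weaken the signal, and strong responses would show that enough had been presented. Had either line been negative, matched CD3 and the anti-CD3 control would help me distinguish failed recognition from an inability to signal.

Three separate days are enough to establish a reproducible yes or no for responses this clear. Running out of ligand would be a reason to add something now only if a plausible later finding could overturn the entry, and differences in potency, timing or binding orientation would leave it standing.

I am confident that the plan answers my question, and I will run it unchanged. If both lines respond and the controls behave, each gets a yes for C1R cells with 1 nM 5-OP-RU at 20 hours.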